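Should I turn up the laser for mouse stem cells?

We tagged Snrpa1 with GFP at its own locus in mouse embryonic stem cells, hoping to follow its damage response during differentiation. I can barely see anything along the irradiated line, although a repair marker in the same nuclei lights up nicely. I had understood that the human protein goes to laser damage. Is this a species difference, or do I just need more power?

Leave the power alone for now, since your marker shows that you are making damage. Extra lesions may help little if nearly all your Snrpa1 is busy splicing. Only available molecules can reach the line quickly. The human protein also barely responds at low expression in U2OS cells, and becomes visible there with extra expression or inhibitors.

Try changing the supply. Give one dish 50 μM DRB to inhibit transcription, another 100 nM spliceostatin A to inhibit splicing, and a third vehicle, each for about an hour. In a fourth, express extra tagged protein, aiming for two to four times the starting brightness. Film immediately after irradiation, and confirm that plain GFP does not accumulate.

Subtract background, then divide the line's fold change from baseline by the whole nucleus's fold change. Look for values above one, beyond the scatter of unirradiated regions.

If all three interventions uncover a stripe, a small free pool is plausible. That is only a hypothesis in mouse cells, so check that the drugs speed recovery after photobleaching undamaged nuclei. Report any drug-dependent stripe as such, because it cannot show what untreated cells do.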